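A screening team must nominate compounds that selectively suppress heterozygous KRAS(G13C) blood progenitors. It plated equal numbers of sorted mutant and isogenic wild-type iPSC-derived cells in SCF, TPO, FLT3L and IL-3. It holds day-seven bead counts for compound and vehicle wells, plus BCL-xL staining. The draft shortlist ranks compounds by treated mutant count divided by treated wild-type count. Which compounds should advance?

Each count arises from a week of division and death shaped by genotype, cytokines and compound together.

**1. Why could an inactive compound make the shortlist?**

With IL-3 present, mutants yield fewer cells even untreated, although they cycle and survive better than wild type in SCF plus FLT3L. The raw ratio credits the compound with the medium's effect.

**2. How should selectivity be calculated?**

Find cells as viable events × beads added / bead events. Then calculate (mutant treated / mutant vehicle) / (wild-type treated / wild-type vehicle). Favor compounds that score reproducibly below one while sparing wild type. Leave BCL-xL out, because raised levels in survivors do not show better population survival.

**3. What should be confirmed before nomination?**

The reversal has limited support and labs report mixed outcomes, so verify it using SCF plus FLT3L with and without IL-3 beside the screening medium. Check the counts against EdU and death assays that retain dying cells. Retest hits in independent differentiations, including lean medium if viability permits.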